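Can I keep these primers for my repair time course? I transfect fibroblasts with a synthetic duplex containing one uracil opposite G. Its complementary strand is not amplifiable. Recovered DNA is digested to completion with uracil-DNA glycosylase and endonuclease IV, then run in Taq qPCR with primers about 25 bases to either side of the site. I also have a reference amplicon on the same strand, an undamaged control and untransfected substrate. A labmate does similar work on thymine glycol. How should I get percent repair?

A hasty figure taken from the test Ct alone would confuse DNA recovery with repair, and borrowing your labmate's background would subtract a leak that belongs to another assay. Your primers, though, are fine.

Flanking primers cause trouble when an unrepaired strand remains continuous and the assay relies on the lesion to stall the polymerase. Thymine glycol only partly stalls it, which is why that assay benefits from non-proofreading Taq and a primer ending one nucleotide past the lesion.

You digest to completion before PCR. The glycosylase removes any remaining uracil, and endonuclease IV cuts the resulting abasic site. Uracil itself would barely impede Taq, but those strands are now severed between your primers, leaving nothing to read through. Use ordinary relative quantification:

1. Put the samples, undamaged control and untransfected substrate through the same digestion and cleanup.
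2. Run a dilution series for both amplicons to confirm near-perfect doubling, and keep sample inputs within that range. Include a no-template control.
3. Calculate ΔCt = Ct(test) − Ct(reference) for each sample. This accounts for how much DNA you recovered.
4. Calculate ΔΔCt = ΔCt(sample) − ΔCt(undamaged control), followed by f = 2^(−ΔΔCt).
5. Call the value of f for digested, untransfected substrate b. It captures your own baseline, including any molecules made without the uracil.
6. Report percent repair as 100 × (f − b)/(1 − b).
7. Digest and measure known mixtures of damaged and undamaged duplex to confirm that the levels you care about can be distinguished.

Keep comparisons within the same cell passage where possible, and describe the result as repair of recovered synthetic DNA, since it does not tell you about chromatin. There is no need to order an overlapping primer.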